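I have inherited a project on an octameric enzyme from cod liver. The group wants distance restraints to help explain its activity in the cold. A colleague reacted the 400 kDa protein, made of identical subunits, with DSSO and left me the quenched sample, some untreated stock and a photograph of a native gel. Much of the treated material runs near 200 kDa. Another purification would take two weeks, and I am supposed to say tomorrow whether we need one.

I can't condemn the sample from that photograph. A loosely joined complex can survive DSSO treatment in the tube and then come apart during electrophoresis. Perhaps modified lysines weaken a contact that never gets bridged. That explanation is untested, and I don't know how widespread the behavior is, so I need to look at our enzyme in solution.

First I'll repeat the native gel with both samples side by side, regarding any new band as provisional.

The deciding step is size-exclusion chromatography. I need a resin that separates 200, 400 and 800 kDa, and I'll inject both samples onto the same column at similar concentrations in physiological buffer. Shape influences elution, so the untreated enzyme is my reference. If the peaks coincide, I'll collect the treated one for digestion, even if it splits on another gel. If larger or smaller species appear, I'll keep only cleanly separated octamer. We purify again only if that leaves too little. Should the untreated stock also dissociate on the column, I'll need another solution measurement at our working concentration.

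Next come reducing and nonreducing SDS gels, with untreated controls, to tell DSSO bridges from disulfides. Plenty of monomer and hardly any linked octamer would be acceptable. The halves might meet at a tiny or lysine-free patch, and more reagent can't supply missing residues.

Because the subunits are identical, I'll digest monomer and oligomer bands separately. Links in the reduced monomer lie within one chain. I'll call a link intersubunit only when extracted ion intensities confirm its absence from the monomer, since searches often miss peptides.

Finally, I'll map the links onto a structure if one exists, expecting most alpha-carbon distances within about 26 Å. Longer ones could mean flexibility, model error or contaminating conformations. My report should say that matching elution doesn't prove an unchanged conformation, and that missing links don't exclude a contact.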